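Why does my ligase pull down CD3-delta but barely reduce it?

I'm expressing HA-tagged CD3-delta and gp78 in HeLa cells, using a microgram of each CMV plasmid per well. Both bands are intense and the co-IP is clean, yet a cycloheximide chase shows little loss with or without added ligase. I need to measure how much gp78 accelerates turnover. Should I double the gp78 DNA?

Reduce CD3-delta expression first. CMV may be supplying more than the endogenous ubiquitination and extraction machinery can process, and extra gp78 cannot replace those other components. Reclone the substrate under a weaker promoter such as SFFV U3. Test 50 to 500 ng per well in six-well plates, keeping total DNA equal, and take the lowest dose you can quantify reliably. Tune gp78 afterward. The evidence for this explanation is limited, so check it: the fraction surviving with gp78 should fall and then level off as you lower substrate.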